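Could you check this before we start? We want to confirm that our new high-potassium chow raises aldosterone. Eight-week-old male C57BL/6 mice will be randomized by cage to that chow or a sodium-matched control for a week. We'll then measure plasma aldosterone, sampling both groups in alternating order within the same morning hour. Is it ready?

The hormone's daily rhythm is the first thing people will query, and your sampling window answers them. I also paused over using a single sex, since a response found in one group can be missing in another, making a good stimulus look useless. Isolated adrenal fragments need to come from females for that reason: 90 minutes at 5 mM K+ roughly doubles their Cyp11b2 mRNA, while male fragments seem not to respond.

However, that unexplained failure concerns tissue taken out of the animal. Your adrenals stay in place throughout the stimulus, and intact males do raise aldosterone on a high-potassium diet. Go ahead with the males as planned.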